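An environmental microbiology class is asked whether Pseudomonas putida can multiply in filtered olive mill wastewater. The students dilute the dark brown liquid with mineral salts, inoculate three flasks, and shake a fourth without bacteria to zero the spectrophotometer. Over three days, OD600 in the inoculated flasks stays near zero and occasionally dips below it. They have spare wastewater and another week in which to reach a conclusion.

**1. How can such readings arise?**
Cells add turbidity but may also remove color, which the sterile flask retains. Fading can therefore cancel or outweigh growth.

**2. What should the students measure?**
They should repeat the incubation, reading each sample and its own centrifuged supernatant against water from time zero. Growth is indicated when whole-culture OD minus supernatant OD rises beyond replicate noise.

**3. Is hidden growth certain?**
No. The evidence for this masking comes from Clostridium thermocellum in poplar hydrolysate and is qualitative. Cell counts would check both the correction and any "no growth" verdict.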